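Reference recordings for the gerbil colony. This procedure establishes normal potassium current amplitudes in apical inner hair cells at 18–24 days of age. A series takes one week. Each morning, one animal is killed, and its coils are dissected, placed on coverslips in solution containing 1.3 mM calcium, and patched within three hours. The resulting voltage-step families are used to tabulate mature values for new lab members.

1. Record in the standard solution and accept healthy cells as mature. Regression arises over days of culture, when millimolar calcium keeps most resting transducer channels shut. Fast BK current then disappears by about day 5, and the immature inward rectifier I_K1 returns. Culturing in 40 µM calcium helps preserve BK, but this series uses fresh tissue every morning and needs no such measure.
2. Step from −84 mV to about −25 mV and read the current at 0.7–1 ms. BK activates fast enough to dominate this window, and should be in the nanoampere range.
3. Subtract that early value from the current at about 160 ms in the same step. The remainder estimates the slow delayed rectifier.
4. At −124 mV, take the peak inward current minus the steady current. This measures the mature KCNQ4 current, which deactivates on hyperpolarisation.
5. Check the seal and series resistance, because large currents cause voltage errors.
6. Tabulate amplitudes by animal and age, since cells from one animal are not independent replicates.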